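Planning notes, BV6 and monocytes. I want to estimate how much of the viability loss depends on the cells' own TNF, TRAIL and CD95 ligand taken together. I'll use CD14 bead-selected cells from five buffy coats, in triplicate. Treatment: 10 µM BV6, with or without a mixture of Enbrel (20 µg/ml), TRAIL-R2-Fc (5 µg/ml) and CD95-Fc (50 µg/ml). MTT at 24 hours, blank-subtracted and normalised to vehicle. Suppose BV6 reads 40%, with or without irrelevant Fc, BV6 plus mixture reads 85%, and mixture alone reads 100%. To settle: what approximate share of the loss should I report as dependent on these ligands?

Let's put the arithmetic up first. BV6 takes us from 100 to 40, a loss of 60 points. With the decoys we lose only 15, so they prevent 45 of the 60. Now we ask whether anything else in the wells could produce or distort that rescue.

We might worry that the decoys are inactive or too dilute. But that would give us little protection, and we have a large effect. Incomplete neutralisation could still account for some of the remaining 15 points, so we shouldn't call that remainder proven ligand-independent.

Next, we are adding 75 µg/ml of Fc fusion protein to cells rich in Fc receptors. Fc engagement, trace endotoxin or Enbrel signalling back through membrane TNF could alter survival or MTT reduction per cell. To explain our result, that would have to more than double the signal in BV6-treated wells. Yet irrelevant Fc leaves BV6 at 40, and the mixture alone leaves us at 100. An effect appearing only with BV6 isn't strictly excluded, but ligand neutralisation is much the likelier explanation. Enbrel also binds lymphotoxin alpha, although monocytes make little of it compared with TNF.

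Then we have the handling. CD14 beads, plastic and solvent can affect monocyte activation, and so how much TNF they make. They are shared across the arms, however, so they define the conditions of our estimate without creating the rescue. Likewise, MTT reports metabolic activity, so we should name the assay when we say viability.

We can report that about 75% of the BV6-induced loss of MTT viability at 24 hours depends on TNF, TRAIL and CD95 ligand taken together, calculated as (85 − 40)/(100 − 40). That is the share prevented by combined blockade, which could be somewhat higher if neutralisation is incomplete, and it doesn't apportion the effect among the three ligands.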